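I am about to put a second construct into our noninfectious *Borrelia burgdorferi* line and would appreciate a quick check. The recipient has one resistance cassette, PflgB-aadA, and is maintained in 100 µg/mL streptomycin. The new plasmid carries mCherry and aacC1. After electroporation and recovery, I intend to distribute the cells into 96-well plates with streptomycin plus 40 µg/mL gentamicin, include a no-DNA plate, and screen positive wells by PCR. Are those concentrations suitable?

Yes, use the doses you propose. The standard gentamicin dose becomes unreliable when the recipient carries the PflgB-aphI kanamycin cassette, which can make cells about four times as tolerant of gentamicin. Such a recipient needs at least 80 µg/mL, checked against that strain in advance. Your cassette has the same promoter, but its resistance gene is aadA, and the streptomycin marker gives no major protection against gentamicin. Go ahead with 100 µg/mL streptomycin and 40 µg/mL gentamicin, along with your planned control plate and PCR screen.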